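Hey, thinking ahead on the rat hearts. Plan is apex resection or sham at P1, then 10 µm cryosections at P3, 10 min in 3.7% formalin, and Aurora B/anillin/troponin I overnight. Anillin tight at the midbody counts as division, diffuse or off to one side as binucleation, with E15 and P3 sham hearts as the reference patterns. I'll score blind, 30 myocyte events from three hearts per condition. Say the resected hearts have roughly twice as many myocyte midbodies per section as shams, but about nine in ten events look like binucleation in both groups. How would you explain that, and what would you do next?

An Aurora B-positive midbody tells you that a myocyte reached late cytokinesis, but cells that go on to become binucleated make one too. Around P3, rat myocytes are switching from division to binucleation, so a mostly binucleating pattern in shams is expected. Twice as many midbodies with the same anillin pattern suggests that injury pushes more cells through that final cycle, or brings it forward.

I did wonder whether the remaining tenth could hide useful proliferation, since an unchanged fraction of twice as many events would mean twice as many divisions. But that fraction rests on about three events out of 30, which is compatible with roughly 2 to 27%. You couldn't establish a doubling of divisions from that, and even at the top of the range, most events would still be binucleation. The main reading holds.

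Next I'd express the counts per myocyte, separating border from remote myocardium and treating each heart as the replicate. Then I'd give EdU after surgery and dissociate hearts at about P3, P5 and P7 to count nuclei per myocyte and measure ploidy. Earlier binucleation predicts that the binucleated fraction rises sooner after resection, with the extra label mostly in those cells. Substantial division would instead give more labelled, mononucleated diploid myocytes.

My explanation would be that resection mainly increases or accelerates binucleation, with no shift towards division, and I'd confirm it with that time course.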